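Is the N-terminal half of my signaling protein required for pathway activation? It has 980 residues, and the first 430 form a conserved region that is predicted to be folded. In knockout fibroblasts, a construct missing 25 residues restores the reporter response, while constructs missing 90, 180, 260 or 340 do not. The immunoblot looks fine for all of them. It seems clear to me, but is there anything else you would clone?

Most people would next make finer cuts between 25 and 90, but that only locates where the protein breaks. Instead, remove about 420, 430 and 440 residues. Your four failures all retain part of a fold that could misfold or inhibit the C-terminal half, whatever the blot shows, and signaling can return when that remnant goes. Measure the response relative to wild type and empty vector, even if localization looks wrong. Reproducible activity, however reduced, means the region is not strictly required in these cells. Your current series cannot decide that.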